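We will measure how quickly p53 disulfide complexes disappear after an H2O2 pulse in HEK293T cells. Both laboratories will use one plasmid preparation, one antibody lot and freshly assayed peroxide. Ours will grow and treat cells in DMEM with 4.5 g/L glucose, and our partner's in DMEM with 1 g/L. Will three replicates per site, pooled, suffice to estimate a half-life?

Decayed peroxide is the usual fear between sites, but you will assay it fresh. My concern is pooling cultures with different upbringings, since these can leave lasting differences that replication won't remove. Yeast held longer in slow continuous culture can later survive near-zero growth less well, for reasons unknown.

Here the histories differ in glucose. Your cells will show almost no complexes, probably through faster reduction, while your partner's should show plenty. Half your replicates would have no decay to fit, and you might blame technique.

Have both sites grow and treat in 1 g/L glucose. Sharing a PBS exposure step would not solve this. Pilot overnight versus several days of adaptation, with untreated and 200 µM diamide controls, then fix one duration for everyone. Choose the replicate number from the variation in those low-glucose cultures.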